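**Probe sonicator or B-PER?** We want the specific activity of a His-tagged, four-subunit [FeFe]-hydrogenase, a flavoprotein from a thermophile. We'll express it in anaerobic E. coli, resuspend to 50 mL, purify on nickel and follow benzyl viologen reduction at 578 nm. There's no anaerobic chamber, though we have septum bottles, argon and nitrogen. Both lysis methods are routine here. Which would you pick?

**Accepted answer:** Your result is activity divided by protein, and lysis can affect those two quantities separately. Whenever disabled molecules purify along with working ones, they add to the denominator alone. The preparation looks successful while the number falls, however mild the treatment seemed.

B-PER in a septum bottle seems very mild, and your tagged enzyme will duly appear in the eluate. Yet its specific activity can be some fortyfold lower than after sonication, and you'd report that as the enzyme's own rate. The evidence is limited to one enzyme, and doesn't separate detergent damage from oxidation or cofactor loss, so the buffer may matter as much as the instrument.

Pick the sonicator, and put 1 mM DTT and 2 mM FMN in the lysis buffer. Lacking a chamber is a poor reason to choose detergent, because nitrogen-saturated buffers and argon flushing of pellet, suspension and extract suffice to obtain active enzyme. Give 20 minutes of pulses over 40 minutes, in 5-second bursts at about 20% amplitude, staying below 10 °C. Dithionite isn't required to recover this complex active, but reportedly helps some relatives last longer. To find out about yours, confirm that your resin tolerates it, then compare buffers with and without a fresh addition.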